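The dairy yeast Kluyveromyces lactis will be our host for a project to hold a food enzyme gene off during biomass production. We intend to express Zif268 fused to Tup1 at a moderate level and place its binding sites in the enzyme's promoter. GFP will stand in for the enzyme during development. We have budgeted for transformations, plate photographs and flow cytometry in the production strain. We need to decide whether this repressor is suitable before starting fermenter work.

Test growth before committing to the fusion. Simply picking whatever colonies appear and measuring GFP could lead us to mistake a harmful construct for a failed transformation. In Saccharomyces cerevisiae, Zif268 carrying Tup1 or the Sin3 C-terminus can all but stop colony growth at moderate expression, while TetR carrying either allows normal growth. Silencing of genes needed for growth at unintended sites is the most plausible reason. Similar trouble is worth anticipating in K. lactis, but our own plates must decide whether it occurs.

1. Prepare four plasmids on one backbone: empty vector, Zif268–Tup1, a version with a binding-dead zinc finger, and TetR–Tup1. Drive all three fusions from the same promoter.

2. Prepare matching GFP reporters, one with Zif268 sites and one with tet operators. Four operators is a reasonable starting number.

3. Transform the production strain with all four plasmids in parallel, using equal DNA amounts and one batch of selective plates.

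4. Photograph the plates at three days and compare colony sizes, including pinpoint colonies. Poor growth with the intact fusion, alongside normal growth with the binding-dead version, would implicate DNA binding. Poor growth with both would point to some other burden from the protein.

5. For each fusion that grows, measure its matching reporter in single cells. Divide the background-corrected signal of that reporter with empty vector by its signal with the fusion. Also count the cells that remain bright, which a culture average would hide.

6. For TetR–Tup1, test whether tetracycline restores expression across the population. Begin at 50 µM, a dose that works in S. cerevisiae, and adjust if needed.

We will keep Zif268–Tup1 if it grows like the empty-vector control and represses nearly all cells. If it fails and TetR–Tup1 passes those tests, TetR–Tup1 goes to the fermenter. If both fail, we will redesign before scaling up.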